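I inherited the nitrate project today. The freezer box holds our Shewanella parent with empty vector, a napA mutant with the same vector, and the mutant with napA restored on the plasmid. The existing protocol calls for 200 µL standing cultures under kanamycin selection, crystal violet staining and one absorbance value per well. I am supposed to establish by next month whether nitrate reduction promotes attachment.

A rushed run could have me calling parent and mutant alike when their bottom films differ. Nitrate may act mostly down there, and the vector or selection could swell the surface ring until it swamps a twofold effect. A very large response might survive, but I cannot count on one.

So I need the plasmid-free parent and mutant too, with all five strains grown with and without nitrate. Above all, I must photograph the dry, stained wells sideways and from underneath, scoring each region before solvent goes in. The bottom will be my primary measure.

If rings dominate or vary, I will place 50 µL of 30% acetic acid on the bottom alone, leave it covered and still for 15 minutes, and transfer it into 50 µL of solvent. The walls then get 250 µL for 15 minutes, of which I read 100 µL. Each amount is blank-corrected A590 × dilution factor × extraction volume.

This split is unvalidated, so I will check that bottoms clear, rings survive and sums match parallel whole wells. Failing that, I will quantify bottom images.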